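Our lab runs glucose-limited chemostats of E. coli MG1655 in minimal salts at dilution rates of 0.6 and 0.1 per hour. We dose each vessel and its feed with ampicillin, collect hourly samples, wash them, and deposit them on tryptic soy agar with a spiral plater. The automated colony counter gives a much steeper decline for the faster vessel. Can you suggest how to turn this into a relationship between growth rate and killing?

Fitting those curves could greatly overstate how much growth rate matters. Rich agar may lose most wall-damaged survivors from the fast vessel and few from the slow one.

Recount by most probable number. Dilute washed samples tenfold to extinction, in at least three series, using drug-free feed medium. Incubate until positive wells stop appearing, convert them with an MPN table, and divide by the corresponding predose count.

The size of the bias in chemostats is uncertain, so spiral-plate the same suspensions. If MPN-to-colony ratios differ between vessels or times, fit the liquid counts.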